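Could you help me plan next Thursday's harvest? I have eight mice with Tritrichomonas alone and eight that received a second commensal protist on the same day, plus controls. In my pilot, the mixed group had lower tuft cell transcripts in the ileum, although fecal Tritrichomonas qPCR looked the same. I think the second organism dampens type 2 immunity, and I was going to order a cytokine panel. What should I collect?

The usual approach treats matching fecal counts as matching colonization, but feces can conceal a drop in the cecum, where burden tracks tuft transcripts. On Thursday, take cecal contents and distal ileum from every mouse. Run Tritrichomonas qPCR on about 150 mg of contents and plot expression against copies. Order the panel if the groups differ at comparable burdens. If they share a line, fewer protists is your leading explanation. Don't substitute ileal qPCR, which is unreliable, or cecal succinate, which can stay high regardless. The evidence is limited and correlational, so check your fecal values alongside.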